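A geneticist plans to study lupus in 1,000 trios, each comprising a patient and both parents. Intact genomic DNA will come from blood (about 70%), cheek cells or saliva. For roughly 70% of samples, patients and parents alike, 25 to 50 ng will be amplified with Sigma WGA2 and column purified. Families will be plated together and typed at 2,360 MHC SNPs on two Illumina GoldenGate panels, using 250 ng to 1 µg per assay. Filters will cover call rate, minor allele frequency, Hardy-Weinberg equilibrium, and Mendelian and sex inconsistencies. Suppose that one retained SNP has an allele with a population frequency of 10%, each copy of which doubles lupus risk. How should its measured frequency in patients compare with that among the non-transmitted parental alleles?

The allele should measure about 18% in patients and about 10% among the non-transmitted parental alleles, giving an allelic odds ratio near 2.

Because each copy doubles risk, chromosomes carrying the allele are twice as likely to be sampled through an affected child. Their frequency in patients is therefore (0.10 × 2)/(0.10 × 2 + 0.90), or 18.2%. With multiplicative risk and random mating, selecting an affected child does not enrich the alleles that the child did not inherit, so these stay at the population frequency.

With 70% of samples amplified, one might wonder whether uneven amplification could distort the comparison by making heterozygotes look homozygous. To erase an eight-point difference, errors would have to be very common or fall differently on patients and parents. However, 25 to 50 ng of intact DNA holds roughly 4,000 to 8,000 diploid genomes, making chance loss of an allele negligible, and GoldenGate reads short targets that suit the fragments WGA2 produces. Patients and parents are also amplified in similar proportions and plated together. A SNP that amplified badly enough to matter would show missing calls, Mendelian errors or a heterozygote deficit, and this one has passed those filters. Residual miscalling of even 1% of genotypes would move the frequencies by roughly a percentage point at most.

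Among 2,000 alleles in each set, the geneticist should thus find about 364 copies in patients and 200 among the non-transmitted alleles. The standard error of the difference is roughly 1.1 percentage points, so the expected gap is about seven standard errors, comfortably significant after correction for 2,360 SNPs. Equivalently, heterozygous parents should transmit the allele to their affected child about two-thirds of the time.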